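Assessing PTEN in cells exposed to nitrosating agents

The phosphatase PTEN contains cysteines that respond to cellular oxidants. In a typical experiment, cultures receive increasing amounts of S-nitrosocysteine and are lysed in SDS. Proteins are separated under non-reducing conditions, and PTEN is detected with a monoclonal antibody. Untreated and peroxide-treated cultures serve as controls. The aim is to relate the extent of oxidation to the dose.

The appropriate readout is the decrease in reduced PTEN relative to total protein. The familiar expression oxidized/(oxidized + reduced) holds only when both species are detected equally. S-nitrosocysteine can generate a poorly detected species, so oxidation shows up as missing signal and the expression gives an underestimate. A peroxide control cannot exclude this error, because its product may be different.

1. Prepare three equal aliquots of each lysate, including controls. Samples alkylated during lysis must first be freed of excess reagent.
2. Incubate the aliquots with vehicle, 20 mM ascorbate and 20 mM DTT, respectively, for 30 minutes at 25°C away from light.
3. Quench with non-reducing sample buffer containing 100 mM maleimide, and resolve matched amounts on the same gel.
4. Express each reduced band relative to its lane's total-protein stain, obtaining R (vehicle) and T (DTT). The sum of the PTEN bands must never be used for normalization, since it decreases with oxidation.
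5. Plot percent loss of reduced PTEN as 100 × (1 − R_dose/R_untreated).
6. Where DTT recovery is complete, estimate total reversible oxidation, basal and induced, as 100 × (1 − R/T).

T should be independent of dose. Otherwise, degradation, cell loss, irreversible oxidation and incomplete reduction must be considered. Restoration by DTT but not ascorbate supports a disulfide, provided that ascorbate is effective on a known S-nitrosothiol. Restoration by ascorbate suggests S-nitrosation. The choice of oxidant does not settle this question, because S-nitrosothiols readily react with thiols to give disulfides.

The supporting evidence is narrow, covering one rabbit monoclonal in rat smooth muscle cells. The calculations are not calibrated to absolute occupancy and overlook modifications that leave mobility and detection unchanged. Each antibody and oxidant pairing therefore requires testing. The two-band ratio remains valid where both bands resolve and their sum equals the DTT-treated signal throughout the dose range.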